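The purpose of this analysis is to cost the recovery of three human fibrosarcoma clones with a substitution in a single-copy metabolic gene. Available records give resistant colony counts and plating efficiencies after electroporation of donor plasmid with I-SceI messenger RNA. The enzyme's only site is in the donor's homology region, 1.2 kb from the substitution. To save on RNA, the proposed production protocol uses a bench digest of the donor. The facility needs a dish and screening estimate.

The budget will retain circular donor and nuclear-localized I-SceI. The recorded frequencies do not transfer to a bench digest, which may yield about a third as many resistant colonies and no targeted clones. Extra dishes would therefore be an unreliable remedy.

Integration frequency will be calculated as resistant colonies / (cells plated × plating efficiency). Required colonies will equal three / (targeted fraction × retention fraction). We will provisionally assume that one colony per thousand is targeted and that two thirds of those retain the substitution. The present spacing will stay, since closer edits are lost more often.

These assumptions require 4,500 colonies, or 45 dishes at 100 colonies each. That gives three clones only on average, and both fractions are poorly established, so we will reserve funds for severalfold more and revise after a pilot with matched total DNA and a no-nuclease control.

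Screening costs will cover PCR across both junctions, confirmation that the unmodified product is absent, and sequencing before and after counterselection for backbone loss.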